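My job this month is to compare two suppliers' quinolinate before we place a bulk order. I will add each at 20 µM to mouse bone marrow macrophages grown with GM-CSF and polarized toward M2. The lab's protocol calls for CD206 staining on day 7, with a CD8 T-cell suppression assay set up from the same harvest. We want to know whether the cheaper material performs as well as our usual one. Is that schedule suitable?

A one-week harvest would worry me if I were adding kynurenine. These macrophages have to metabolize it through kynurenine 3-monooxygenase and kynureninase, and its effects on CD206 and suppression largely wait until days 9–10. For that experiment I would need a second harvest, and a verified block of conversion before saying anything about its receptor.

What goes into my wells, though, is quinolinate itself. It enters downstream of both enzymes, and it raises CD206 and makes these cells suppressive within 6–7 days. Day 7 is therefore a suitable time to see it work. Extra days would cost cells and medium without helping the purchase, and an enzyme inhibitor would test a step that my treatment already bypasses.

I will prepare both stocks in the same way and use one matched vehicle. Each mouse's marrow will be divided among vehicle, the usual quinolinate and the cheaper quinolinate, so that differences between animals do not masquerade as differences between suppliers. All wells will get the same polarization and feeding schedule, with quinolinate at 20 µM in both treated arms.

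On day 7 I will harvest everything together, stain for CD206 with a viability dye, and record fluorescence on live macrophages using the same cytometer settings. I will leave out CD209, since quinolinate does not change it in M2 cells.

From the same harvest I will wash and count the macrophages, then add five labeled, stimulated CD8 T cells per macrophage. Stimulated T cells alone will provide the proliferation control.

For each mouse I will calculate the change from vehicle in both readouts, then compare suppliers against a tolerance agreed beforehand. The usual material serves as my positive control. If the cheaper one matches it without harming viability, we will buy it. I am booking the cytometer for day 7 and running the protocol as written.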